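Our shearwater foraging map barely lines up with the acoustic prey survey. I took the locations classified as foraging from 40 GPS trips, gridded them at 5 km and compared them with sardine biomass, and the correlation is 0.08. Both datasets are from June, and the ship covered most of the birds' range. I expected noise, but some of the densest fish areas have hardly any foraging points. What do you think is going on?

My best bet is that the survey measures where sardines are, while the birds use places where prey is catchable and close to home. Dense schools may be too deep or too distant, and weak correlations at 5 km are common. I'd check these in order:

- Total biomass may hide accessibility. Recalculate it for your species' usual diving depths and allow for colony distance. Hull-mounted sounders also miss roughly the top 5 to 10 m, where birds often feed.
- The scale may be too fine, because schools move within hours. Regrid at 10, 20 and 40 km, then try only fixes within a few days of the ship's passage. Improvement points to a scale or timing mismatch.
- The foraging labels may include rafting. Remove night fixes and those near the colony, and inspect several trips.
- The birds may be taking other prey or discards, which diet samples and fishing vessel tracks would help reveal.

Start by overlaying complete tracks on the dense patches. If birds never went there, suspect distance or limited sampling. If they flew straight over, suspect depth or timing. If they slowed and circled, suspect your classifier. A pooled hidden Markov model with one search state can label broad searching as transit, so if you used one, try separate focused and broad search states and see whether they pick out those stretches.

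For the final analysis, model foraging versus other fixes against shallow biomass and colony distance, with bird as a random effect, so unvisited cells don't count as rejected habitat.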